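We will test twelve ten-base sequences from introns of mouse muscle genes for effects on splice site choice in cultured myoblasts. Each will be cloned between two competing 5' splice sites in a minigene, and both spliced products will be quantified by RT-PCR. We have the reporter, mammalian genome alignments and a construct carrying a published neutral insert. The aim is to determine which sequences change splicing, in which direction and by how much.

The baseline will come from a panel of controls. An insert chosen for lacking exonic enhancers and silencers can still contain an intronic element, because these are only five to seven bases long and number in the hundreds. Between competing sites, most suppress the intron-proximal site. If our only reference did so, real suppressors would look inactive and inert sequences would look like enhancers.

1. We will screen every control, including the published insert and all cloning junctions, against exonic enhancers, exonic silencers and conserved intronic elements, using every member of each motif family.
2. If no suitable catalog exists, we will count five- to seven-base words in the 400 intronic bases on each side of internal exons in our alignments. Words conserved more often than others of equal length will be flagged by a chi-squared test at Bonferroni-corrected p below 0.001.
3. We will transfect eight unrelated ten-base controls in triplicate alongside the candidates. This step is essential because some inserts shift splicing without a recognized motif.
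4. We will calculate distal use as distal / (distal + proximal) and first compare the controls with each other. A control will be reclassified only if it both matches a motif and shifts splicing as predicted. We will report each reclassification and keep unexplained outliers visible.
5. Candidates will be compared with the average of the remaining controls by a t test at p below 0.01. Effect sizes will be judged against the spread among control sequences.
6. We will repeat the comparison against the most suppressive remaining control and report which calls survive.

A candidate that merely equals a suspect control will be recorded as unresolved until compared with the panel. Evidence on control bias is limited and may not transfer to myoblasts, so we will measure the published insert's offset from our other controls. Conclusions will apply to the reporter, and roles in the native genes will need separate tests.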